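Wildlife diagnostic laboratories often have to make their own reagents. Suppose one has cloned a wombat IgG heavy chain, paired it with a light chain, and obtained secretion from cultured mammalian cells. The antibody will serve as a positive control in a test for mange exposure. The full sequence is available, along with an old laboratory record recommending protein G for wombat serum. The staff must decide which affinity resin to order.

The clone's own Fc should guide the order. Serum may mix subclasses with different preferences, so its behaviour cannot exclude protein A for one recombinant antibody. Black flying fox IgG1, for instance, purifies on either resin although flying fox serum favours protein G.

Identify the subclass, align it with human IgG1, and examine each resin's contact residues at the CH2–CH3 junction. If the protein A footprint is largely conserved, try that resin. Sequence only predicts binding, so load a small sample below capacity and switch if much intact antibody flows through.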